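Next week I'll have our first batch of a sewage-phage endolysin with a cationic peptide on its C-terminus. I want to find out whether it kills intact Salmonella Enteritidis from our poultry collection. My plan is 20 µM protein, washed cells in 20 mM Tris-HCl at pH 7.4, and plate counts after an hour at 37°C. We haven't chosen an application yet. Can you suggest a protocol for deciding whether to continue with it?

Survivor counts come from the enzyme, the cells and the surrounding liquid acting together over time. A fusion can leave counts unchanged for 12 hours in your buffer, yet kill in HEPES at the same pH or in Tris at pH 8.0. This is known for one fusion against one Enteritidis strain, and the mechanism is unsettled. Check for it by varying both buffer and pH before giving up on yours.

1. Prepare 20 mM Tris-HCl and 20 mM HEPES, each at pH 7.4 and 8.0. Distribute washed cells among them at roughly a million CFU/mL. With spare protein, include distilled water and pH 9.0, which speeds killing by the known fusion.

2. Add 20 µM enzyme to each, carrying over as little salt as possible. Set up a partner tube for every condition with the same volume of enzyme-free storage buffer.

3. Incubate at 37°C and plate at 0, 3, 6 and 12 hours. Your one-hour sample could come before any detectable killing.

4. At each time, calculate log10(partner CFU/treated CFU). Set aside conditions where the partner's cells also die, and confirm killing with independently grown cultures.

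5. Try 2.5, 5, 10, 20 and 40 µM for six hours, for example in HEPES at pH 7.4. More enzyme does not always kill better.

To learn whether your usual buffer will do for later work, compare the four main conditions at six hours in triplicate with controls. A consistent advantage of at least one log elsewhere calls for the full screen, though it won't explain the difference. If yours is about as good as the best, keep it. If nothing kills, complete the screen.

Drop the protein if it stays negative throughout, and report the conditions. If it kills reproducibly anywhere, keep it and test it in your formulation once you choose one.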